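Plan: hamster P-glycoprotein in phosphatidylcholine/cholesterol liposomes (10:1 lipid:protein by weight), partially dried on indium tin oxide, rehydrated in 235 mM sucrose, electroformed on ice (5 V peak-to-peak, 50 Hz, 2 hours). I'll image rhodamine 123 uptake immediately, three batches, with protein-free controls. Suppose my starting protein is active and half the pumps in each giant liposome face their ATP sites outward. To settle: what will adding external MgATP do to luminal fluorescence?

The step that stands out is putting a membrane ATPase through drying and then two hours in an alternating field, either of which might cost activity. To change the answer, though, the treatment would have to disable nearly all the outward-facing pumps. Dehydration is the greater risk, and here it is only partial, with the protein still embedded in lipid. The field is mild. Assuming an electrode gap of roughly a millimetre, it induces at most some tens of millivolts across a typical giant liposome membrane, well below the several hundred needed for electroporation. Working on ice also slows denaturation, and imaging follows immediately. At 10:1 lipid to protein, each giant liposome should carry many thousands of pumps, so losing a fraction would slow uptake without changing its direction.

MgATP does not cross the bilayer, so it will fuel only the pumps whose ATP sites face outward. P-glycoprotein moves substrate away from the side bearing those sites, so these pumps will carry rhodamine 123 into the lumen. The oppositely oriented half have no ATP and stay idle, so the two populations do not cancel.

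Luminal fluorescence should therefore rise after MgATP is added, probably over minutes, and level off as passive leakage balances pumping. Rates will vary with liposome size and protein content. The protein-free controls should show only slow passive entry, with no ATP-dependent increase.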